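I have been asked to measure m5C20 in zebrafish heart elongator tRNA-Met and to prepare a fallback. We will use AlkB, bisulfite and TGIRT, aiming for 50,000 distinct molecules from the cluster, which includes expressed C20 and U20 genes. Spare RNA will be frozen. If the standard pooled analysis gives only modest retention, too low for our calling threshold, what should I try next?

Poor coverage is the obvious worry, but 50,000 molecules would leave little sampling error.

What bothers me is that I am averaging over unlike members. It is tempting to see a weak average as a strong signal diluted by silent neighbours. But neighbours that are sometimes misread can produce a weak average all by themselves.

U20 here is probably acp3U, which AlkB leaves intact and TGIRT often miscopies so that I see C. If I rescued the site by dividing by the C20 fraction, I could push a pure artefact over our threshold.

My fallback must test whether the uridines made the retention. I will thaw the spare RNA for untreated and AlkB-only libraries, distinguish members at other positions, and measure C calls in U20 reads. Their frequency times the U20 share gives my baseline. Unless retention clearly beats it, or holds up in independently assigned C20 reads, I will drop the site and record probable uridine misincorporation.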